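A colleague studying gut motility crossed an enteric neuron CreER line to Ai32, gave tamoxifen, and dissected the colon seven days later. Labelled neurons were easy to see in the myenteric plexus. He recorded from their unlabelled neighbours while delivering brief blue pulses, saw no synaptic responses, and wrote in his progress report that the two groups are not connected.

The labelled neurons may never have fired. A week after induction, Ai32 can give visible fluorescence but only subthreshold responses, probably because opsin takes weeks to build up. He should repeat the experiment at least three weeks after tamoxifen. That interval comes from one spinal driver, so he must confirm it in the gut by recording labelled cells from rest under the same light. He should count spikes per pulse at 0.1, 2 and 10 Hz, then map at a rate they reliably follow. Only then are silent neighbours informative.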